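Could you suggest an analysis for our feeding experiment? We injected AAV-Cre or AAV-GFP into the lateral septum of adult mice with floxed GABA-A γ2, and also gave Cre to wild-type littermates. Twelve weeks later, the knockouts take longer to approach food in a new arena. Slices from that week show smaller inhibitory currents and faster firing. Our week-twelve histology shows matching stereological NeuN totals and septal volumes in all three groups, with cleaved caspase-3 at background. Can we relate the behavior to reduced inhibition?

Yes, you can analyze this as a standard conditional knockout. The interpretation becomes unsafe when weeks of disinhibition kill the targeted neurons. Adult γ2 deletion can do that in the paraventricular hypothalamus by eight to twelve weeks, despite convincing early recordings. The animal then effectively has a lesion, and patching reveals only the survivors.

Your histology settles this for your experiment. You counted neurons independently of the viral reporter, at the age of behavioral testing, and the population is intact. You need no additional survival cohort or replacement allele for this question.

First, confirm injection placement while blind to behavior. Next, compare approach latency between the knockouts and each control group, with the mouse as the experimental unit. Use a time-to-event analysis if some animals never approached before the cutoff. Then summarize currents and firing per mouse, and report effect sizes with confidence intervals alongside the neuron counts.

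If the difference holds against both controls, conclude that septal γ2 loss reduces inhibition and delays the approach to food.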